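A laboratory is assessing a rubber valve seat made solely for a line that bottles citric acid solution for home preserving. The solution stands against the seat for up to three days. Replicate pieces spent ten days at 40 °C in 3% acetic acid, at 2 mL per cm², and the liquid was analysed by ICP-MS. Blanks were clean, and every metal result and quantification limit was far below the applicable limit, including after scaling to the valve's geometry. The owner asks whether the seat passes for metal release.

**1. When can a result like this give false reassurance?**

It can mislead when an elastomer will also touch dairy products or alcoholic drinks. Some formulations release far more lead or nickel into 50% ethanol than into acetic acid, enough to turn a comfortable pass into a failure. Such articles need testing in both liquids, with each element judged by its higher result.

**2. Does that concern apply to this valve seat?**

It does not. The seat is made solely for citric acid solution, an acidic, aqueous product containing no milk or alcohol. That is the kind of food that 3% acetic acid represents, so an ethanol test would describe a use this part does not have. Ten days at 40 °C is also the right exposure for contact lasting more than a day.

**3. What should the laboratory report?**

It should compare each acid result with its limit as usual and report a pass for metal release into acidic, aqueous foods. The clean blanks, adequate sensitivity and wide margins support that verdict, and no further simulant is needed.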